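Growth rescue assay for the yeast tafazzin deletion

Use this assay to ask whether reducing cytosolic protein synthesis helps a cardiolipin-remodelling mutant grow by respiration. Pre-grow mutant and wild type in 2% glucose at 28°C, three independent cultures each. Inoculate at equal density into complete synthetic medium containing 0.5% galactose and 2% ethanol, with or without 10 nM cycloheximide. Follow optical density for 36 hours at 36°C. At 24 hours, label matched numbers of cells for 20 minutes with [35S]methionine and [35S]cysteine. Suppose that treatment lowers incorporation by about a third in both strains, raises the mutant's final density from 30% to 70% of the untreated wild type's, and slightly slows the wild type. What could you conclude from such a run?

I start with what optical density measures, which is light scattering, so larger cells could mimic more cells. But going from 30% to 70% is a 2.3-fold rise. A mild translation block is unlikely to change cell size that much, and the treated wild type moves the other way. Without any benefit, I would expect the mutant to stay level or fall slightly too.

Could the extra growth be fermentation of galactose? That sugar probably supports some of the mutant's baseline growth, but there is little of it, it represses respiration only weakly, and both arms receive the same amount. Cycloheximide would have to more than double the yield from it without improving respiration, which seems much less likely than better use of the ethanol.

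I also wonder whether cycloheximide acts through something other than translation. That would require a second target, engaged at just 10 nM and strong enough to explain the rescue. Its established target is the cytosolic ribosome, it spares mitochondrial ribosomes, and labelling falls by a third in both strains. The fall in the mutant occurs despite better growth, so it is hardly a by-product of sickness. Downstream changes, such as a lighter load of mitochondrial precursor proteins, would be ways in which slower translation helps.

I would conclude that partially reducing cytosolic protein synthesis substantially, though incompletely, rescues the mutant's respiratory growth at 36°C, closing about 57% of the gap to untreated wild type. The run does not identify the downstream mechanism or show that cardiolipin remodelling is restored.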